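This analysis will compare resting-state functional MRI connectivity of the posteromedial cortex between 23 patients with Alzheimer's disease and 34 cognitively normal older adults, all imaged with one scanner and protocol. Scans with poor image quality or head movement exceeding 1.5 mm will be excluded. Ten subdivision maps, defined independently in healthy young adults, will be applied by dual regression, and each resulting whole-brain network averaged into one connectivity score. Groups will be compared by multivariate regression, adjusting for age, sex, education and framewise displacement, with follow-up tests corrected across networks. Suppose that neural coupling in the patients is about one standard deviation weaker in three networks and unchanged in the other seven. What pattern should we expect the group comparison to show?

Neural coupling reaches your score through the BOLD signal, ten fitted time courses, ten voxelwise maps and an average, so the question is how much of the deficit survives that route.

Movement enters first. Displacements well below 1.5 mm can alter connectivity, and patients may move more. However, to create or erase a one standard deviation difference, the artefact would have to be large and remain after exclusion, ordinary denoising and adjustment for framewise displacement. That is unlikely unless the groups barely overlap in movement, which is easy to check. Adjustment is more likely to cost a little precision.

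Next, atrophy means that maps from young adults will sample more cerebrospinal fluid in patients. This can make the time courses noisier and blur neighbouring subdivisions. Each is still estimated from many voxels, so with good registration I would expect modest spillover, too small to make all ten networks look equally impaired. A sensitivity analysis adjusting for grey matter volume would help confirm that.

Finally, averaging discards location and can dilute the effect. Cancellation would be serious if you averaged signed coefficients over every brain voxel, but I take your score to cover each network's own territory, using a common mask defined independently of the group difference. A network-wide weakening survives that average.

You should therefore expect an overall group difference, with lower patient scores in the three affected networks and small, mostly nonsignificant differences in the other seven. With 23 and 34 participants, a one standard deviation difference gives a t statistic near 3.7, against a Bonferroni threshold near 2.9. That is roughly 75 to 80% power per network, and somewhat less after covariates and measurement noise. Having only two of the three survive correction would be unsurprising, and nonsignificance in the others would not establish that they are spared.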